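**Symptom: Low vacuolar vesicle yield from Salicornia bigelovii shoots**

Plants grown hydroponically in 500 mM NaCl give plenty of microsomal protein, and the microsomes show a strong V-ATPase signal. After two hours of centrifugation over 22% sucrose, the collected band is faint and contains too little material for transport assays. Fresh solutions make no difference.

Most people first grind more shoots, but the same proportion is lost. This tonoplast bands at approximately 1.11–1.13 g/mL (26–31% sucrose, w/w), so most passes through the cushion. Because that range is an estimate, confirm it on a continuous 20–45% gradient, spun for about 14 hours at 100,000 × g and 4°C. Test twelve fractions by refractometry and by blotting for V-ATPase and contaminant markers. Rebuild the steps just lighter and just denser than the main V-ATPase peak, and recover the material where those layers meet.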